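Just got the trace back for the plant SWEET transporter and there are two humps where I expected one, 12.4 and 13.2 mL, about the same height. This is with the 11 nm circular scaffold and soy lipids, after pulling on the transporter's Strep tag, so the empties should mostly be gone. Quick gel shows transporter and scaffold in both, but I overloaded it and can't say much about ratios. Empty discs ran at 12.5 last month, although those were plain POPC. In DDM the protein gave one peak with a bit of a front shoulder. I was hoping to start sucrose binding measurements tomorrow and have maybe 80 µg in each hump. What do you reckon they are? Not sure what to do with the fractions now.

My best bet is that both are transporter discs, with one copy at 12.4 mL and two or more at 13.2. SWEETs oligomerise, as your DDM shoulder hints, and add little bulk outside the membrane. Within a fixed circular belt, extra copies displace lipid and can give a more compact disc that runs later. That assignment is provisional, since 13.2 could also be lipid-poor singles. Your POPC empties are only a rough marker.

Keep the humps separate at 4 °C, set the overlapping fractions aside, and do the following:

1. Rerun the gel with about 0.5 and 1 µg of each, unboiled, beside transporter and scaffold standards. Two scaffolds per disc gives you average occupancy, and less than one transporter per disc suggests leftover empties.
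2. Reinject 5 to 10 µg of each. A single peak in its original position indicates a stable species, while redistribution or void material argues against using it.
3. Try mass photometry if available, since it needs almost nothing and can reveal mixtures. Lost lipid can offset an extra copy, though, so similar masses need not mean equal occupancy.

Go ahead tomorrow with a pilot on both, normalised to transporter, or start with 12.4 if you can only manage one. Sucrose binding is probably millimolar, so 80 µg suits thermophoresis or nanoDSF far better than ITC. Include empty discs, ideally with soy lipids, because concentrated sucrose changes viscosity and stability by itself.

Next time, add more lipid if occupancies match, or more scaffold and lipid to favour singles if they differ.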